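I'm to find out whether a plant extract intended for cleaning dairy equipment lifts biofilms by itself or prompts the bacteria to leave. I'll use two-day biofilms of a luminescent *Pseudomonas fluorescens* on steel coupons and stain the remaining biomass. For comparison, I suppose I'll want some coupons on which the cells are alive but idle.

I can't assume preservative-level azide will idle them. Day-old *Salmonella* biofilms need about 6% for 2 hours to go dark, and the dose for my organism on steel is unknown. I'll titrate 0.5–10% against luminescence, keeping the toxic waste from acids and drains, and confirm that my dose reversibly stops a disperser known to need active cells. Then I'll test extract and vehicle with azide left in and washed out. Equimolar sodium chloride will reveal whether salt contributes. If it mimics azide, I'll arrest the cells a low-salt way. Otherwise, I'll use the verified dose throughout treatment.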